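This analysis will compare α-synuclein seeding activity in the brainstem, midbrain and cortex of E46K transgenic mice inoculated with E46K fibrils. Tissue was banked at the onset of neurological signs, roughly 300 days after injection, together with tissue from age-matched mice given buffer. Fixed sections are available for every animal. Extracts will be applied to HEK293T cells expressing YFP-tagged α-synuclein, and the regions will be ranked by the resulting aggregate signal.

The 300-day incubation may indicate a slow strain, though low titer is another explanation. Slow aggregates may persist in neurons yet be lost from cells that double daily, so an E46K-only reporter could score every region as negative.

The primary reporter will therefore be full-length E46K,A53T α-synuclein–YFP, which pairs the matching mutation with one that accelerates aggregation. Because this choice rests on limited evidence, we will first compare it with E46K alone on brain confirmed by staining to contain aggregates. We will retain whichever better distinguishes that tissue from controls. A response to recombinant fibrils will not qualify a line.

The outcome will be total aggregate fluorescence divided by cell count on day four, compared with buffer-group tissue on the same reporter. Negative regions will undergo phosphorylated α-synuclein staining and blotting for insoluble total α-synuclein, and those containing aggregates will be reported as possible detection failures.

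For positive regions, maximum carryover will be calculated as injected mass times the fraction of brain loaded, divided by well volume, allowing for inoculum concentrated near the injection site. It must lie well below the titrated fibril detection limit.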